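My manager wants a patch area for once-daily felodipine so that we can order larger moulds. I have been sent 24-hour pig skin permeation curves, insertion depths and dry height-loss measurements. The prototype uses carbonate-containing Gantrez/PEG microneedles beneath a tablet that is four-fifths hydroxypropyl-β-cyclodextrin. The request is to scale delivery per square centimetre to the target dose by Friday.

A tablet that is four-fifths cyclodextrin sits on Gantrez/PEG all day, and nobody has recorded how the needles looked afterwards. That exposure can detach tips even when dry height loss is negligible. Enlarging the patch might simply leave more polymer in the wearer, and switching gels would invalidate my area calculation.

Before ordering moulds, I need replicate 24-hour skin runs of the prototype, the same array under a glucose-substituted tablet, and citric-acid-crosslinked PVA/PVP under both tablets. The glucose and PVA/PVP groups ought to stay whole. I will examine both sides of each peeled patch site under magnification, before any cleaning, and calculate tip loss as 100 × needles missing tips / needles originally present. The existing evidence is only qualitative, so I cannot borrow a loss rate or assume that shorter wear is safe.

If the prototype alone breaks, PVA/PVP becomes our candidate. If glucose controls break as well, I will investigate cure, swelling and peeling. The cyclodextrin stays, since felodipine needs help dissolving. Then I can divide the target dose by daily delivery per square centimetre from a pairing that withdraws intact.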